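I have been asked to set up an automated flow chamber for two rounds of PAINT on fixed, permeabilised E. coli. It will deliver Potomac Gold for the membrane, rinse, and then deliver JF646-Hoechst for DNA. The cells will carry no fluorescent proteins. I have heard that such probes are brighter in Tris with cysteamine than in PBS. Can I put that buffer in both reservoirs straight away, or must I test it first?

I can go straight ahead. The improvement holds for both of these probes in fixed E. coli, and delivering them by pump changes neither the dyes nor the organism. PBS would give me usable pictures, but with fewer photons and poorer precision.

What matters most is that I copy the entire recipe, because pH, salt or Tris could be responsible as easily as the thiol. On each imaging day I will prepare 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting the pH to 8.0 last. The reservoirs need no oxygen scavenger.

I should keep my expectations modest for the DNA round. JF503-Hoechst sheds about a third of its localisation uncertainty, and JF646-Hoechst gains less. Its binding times stay similar, so I can program 20–30 ms exposures and 10,000–15,000 frames, titrating from 400 towards 800 pM and stopping before spots overlap.

I could not promise the same benefit with Nile Red or Potomac Red, so I will keep Potomac Gold and fill both reservoirs with Tris/MEA, without a preliminary comparison.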